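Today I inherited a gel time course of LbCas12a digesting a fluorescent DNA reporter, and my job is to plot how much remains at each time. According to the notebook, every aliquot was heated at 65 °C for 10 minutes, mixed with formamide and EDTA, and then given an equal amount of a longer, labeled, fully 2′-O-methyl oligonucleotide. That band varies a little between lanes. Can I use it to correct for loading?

The standard went in after the enzyme was stopped. Had it shared a tube with active LbCas12a, I would worry, because even complete 2′-O-methyl or phosphorothioate substitution permits cleavage. I would then need locked nucleic acid at every nucleotide, as partial substitution only slows or steers cuts. Reports on that protection vary, so I would check it on a gel. Here, no working Cas12a ever met the standard. I will divide each intact reporter band by its lane's standard and plot that ratio relative to time zero, as usual.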